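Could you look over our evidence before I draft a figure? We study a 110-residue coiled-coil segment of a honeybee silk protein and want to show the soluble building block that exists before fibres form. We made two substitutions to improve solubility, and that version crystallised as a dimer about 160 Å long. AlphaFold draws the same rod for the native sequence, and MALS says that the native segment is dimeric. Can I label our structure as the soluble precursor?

I would hold that label until you have measured length and thickness. Each chain might turn back on itself, giving a stubby four-helix dimer that MALS cannot tell from your rod. AlphaFold can prefer the same alternative packing as a crystal does.

First, run MALS on both versions over a tenfold concentration range, since solubilising substitutions can change assembly.

Next comes the decisive experiment, which is X-ray solution scattering with in-line size exclusion (SEC-SAXS) on the native segment, under conditions giving one species. Calculate the distance distribution and compare its maximum dimension with your 160 Å. Then plot ln[qI(q)] against q², with I the intensity and q the scattering vector magnitude. The straight portion, up to qRc of about 1.3, has slope −Rc²/2, giving the cross-sectional radius. As rough guides, your rod should give 8–9 Å, whereas folded chains should give 10–14 Å and a length near 80 Å.

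Finally, fit complete models of both shapes to the entire curve. Meanwhile, your caption should say that the solution architecture is untested.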